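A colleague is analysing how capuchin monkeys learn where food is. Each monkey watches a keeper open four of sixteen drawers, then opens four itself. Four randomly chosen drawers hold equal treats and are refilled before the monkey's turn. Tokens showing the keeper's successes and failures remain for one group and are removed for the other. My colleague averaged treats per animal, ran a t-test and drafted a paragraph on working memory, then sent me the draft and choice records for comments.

The draft needs each animal's strategy before it can claim a memory cost. Among adult humans, hiding a demonstration can lead a minority to reproduce it whole, failures included. They retain every location, yet lower the mean as forgetting would. That evidence is narrow and may not extend to capuchins, so I would check as follows.

First, confirm that both groups saw the same mix of demonstrations, from zero to four treats. Poor ones expose copying best.

Second, count baited drawers shown but skipped (M) and empty drawers repeated (F). Plot both rates per monkey and look for a separate cluster.

Third, flag trials matching all four demonstrated drawers, leaving out perfect demonstrations, where matching is optimal. Flag trials avoiding all four too, leaving out demonstrations without treats.

Fourth, and most importantly, classify monkeys showing either pattern on at least half their eligible trials, and compare the groups. Check that cutoff against the distribution and vary it.

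Fifth, compare matches with luck. An animal remembering only the h successes and guessing the rest matches with probability 1/C(16−h, 4−h), where C counts combinations. With two successes, that is 1/91.

Sixth, plot errors against the keeper's success. Copiers err most after poor demonstrations and never after perfect ones, while animals forgetting treats skip some even then.

Seventh, calculate expected treats lost as (1−p)M + pF for each trial, where p = (4−h)/12 is the chance that an undemonstrated drawer pays. Report the group gap for all animals and again without habitual copiers. A gap that largely disappears points to them, though this is descriptive because removing tokens can itself change who copies.

Finally, the draft should leave the reason for any copying open. A monkey might remember drawers without their contents, which would take separate location and outcome tests to establish.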